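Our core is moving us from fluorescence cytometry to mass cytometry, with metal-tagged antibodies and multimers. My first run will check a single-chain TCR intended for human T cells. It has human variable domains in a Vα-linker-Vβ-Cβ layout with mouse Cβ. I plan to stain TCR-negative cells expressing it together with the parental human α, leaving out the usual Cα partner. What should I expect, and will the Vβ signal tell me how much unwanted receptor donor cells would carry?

The signal in such a sample arises when an α chain with no other partner carries your construct to the surface. That happens inside the cell, so changing detectors does not alter it. You may see a strong signal even from a usable construct. Full-length human β can reduce it about fivefold, though you should measure the drop on your own instrument. Endogenous β probably competes similarly in donor cells.

Silence the construct by a CDR3α point mutation and check that, with Cα, it gives surface Vβ but no multimer binding. Then run it alone, with Cα, with parental α, and with parental α plus a human β from another Vβ family. Restored multimer binding indicates Vα replacement.

Losing that binding with β is encouraging, but functional hybrids can still form in primary T cells overexpressing parental α. Test that combination against a Cα control, measuring binding and responses to pulsed peptide and processed antigen. Keep the construct if β removes the rescue, and advance it only after that primary-cell check.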